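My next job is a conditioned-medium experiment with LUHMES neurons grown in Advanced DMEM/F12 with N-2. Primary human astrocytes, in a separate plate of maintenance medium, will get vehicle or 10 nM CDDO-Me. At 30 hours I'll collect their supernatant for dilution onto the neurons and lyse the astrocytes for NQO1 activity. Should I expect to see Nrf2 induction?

Two culture systems meet here, so I should ask whether one delivers the stimulus I mean to test in the other. When that happens, controls rise and the deliberate dose seems to accomplish little. This neuronal medium is a candidate: for reasons unknown, it can elevate astrocytic Nrf2 on its own and erase the effect of Keap1-directed activators in co-culture. In shared wells, I'd be trying Neurobasal with B-27 first.

It has to reach the astrocytes to do that, though. Tracing the transfers, I see that liquid moves only towards the neurons. The astrocytes stay in maintenance medium until lysis, and CDDO-Me induces NQO1 there.

I therefore expect treated lysates to read above vehicle. I'll keep both media, harvest at 30 hours and report the ordinary treated-to-vehicle ratio.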